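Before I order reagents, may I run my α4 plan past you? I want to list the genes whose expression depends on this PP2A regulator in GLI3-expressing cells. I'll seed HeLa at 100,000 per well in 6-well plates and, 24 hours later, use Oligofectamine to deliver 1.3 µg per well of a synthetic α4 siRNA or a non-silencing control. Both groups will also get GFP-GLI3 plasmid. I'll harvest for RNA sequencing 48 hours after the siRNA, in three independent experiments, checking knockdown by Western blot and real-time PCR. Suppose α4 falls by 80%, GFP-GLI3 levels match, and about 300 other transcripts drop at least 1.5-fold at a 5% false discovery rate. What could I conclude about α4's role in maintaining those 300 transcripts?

I'm thinking first about where the comparison of one siRNA with a non-silencing control works best: on a single, preselected transcript or protein. It quietly relies on that readout being unlikely to be among the siRNA's accidental targets. A whole transcriptome lacks that protection, because every expressed accidental target gets measured.

The guide strand can act like a microRNA, repressing transcripts whose 3′ UTRs match just its seed, nucleotides 2–8. Your 1.3 µg is about 100 pmol, or roughly 50–100 nM in 1–2 mL. At that dose, I'd expect tens to hundreds of seed-matched transcripts to fall, many by around 1.5- to 2-fold. That is the same scale as your result, so it could account for a substantial share of the list.

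Would the controls separate these effects? The non-silencing siRNA has a different seed, so it cannot reproduce them. The 80% knockdown shows that α4 was hit, and matched GFP-GLI3 excludes unequal expression, but neither establishes specificity. Off-target repression will also recur in all three experiments and pass the false discovery threshold, because those transcripts really do fall.

I also wonder about indirect effects, since α4 supports PP4 and PP6 as well as PP2A, and its loss can stress cells. That limits claims about mechanism, but such changes would still count as α4 dependence.

I could conclude only that these 300 transcripts fall in response to this siRNA. The list is probably a mixture of α4-dependent genes and a sizeable off-target set. I'd order at least two more α4 siRNAs with different seeds, titrate towards roughly 1–10 nM, and keep the changes they share. Rescue with siRNA-resistant α4, or agreement with CRISPR interference, would provide stronger confirmation. Testing the downregulated 3′ UTRs for seed enrichment is a useful diagnostic, although it cannot clear individual genes.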